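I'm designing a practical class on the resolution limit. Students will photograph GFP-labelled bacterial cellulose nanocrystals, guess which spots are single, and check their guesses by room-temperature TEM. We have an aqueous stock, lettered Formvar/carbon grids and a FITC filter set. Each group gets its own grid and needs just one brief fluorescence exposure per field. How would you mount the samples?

Bleaching is the usual fear with beginners, but one short exposure per field gives it little opportunity. I would pay more attention to the fact that the specimen must dry between the guess and the answer. Departing water pushes loose particles around, and surface tension draws them into heaps, so a later view may show groupings that never existed in the earlier one.

A student could correctly call a spot single, find three crystals there in TEM, and blame diffraction for something evaporation did. The class would overestimate how much the light microscope hides. Handing out predried grids would fix the positions, but at the cost of most of the useful GFP brightness.

Mount the crystals in 1% gelatin, where they remain dispersed and fluorescent, stay put for both instruments, and can still be seen by electrons. Before class, combine equal masses of 0.002 mg/mL labelled crystals and 2% gelatin, give the mixture 15 minutes at 45 °C, and let it cool to room temperature. Each group should apply 5 µL, blot after 2 minutes, and photograph straight away, noting the grid letters. Send the dried grids to TEM unwashed and unstained, and have students match the surrounding pattern of spots before they score each guess.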